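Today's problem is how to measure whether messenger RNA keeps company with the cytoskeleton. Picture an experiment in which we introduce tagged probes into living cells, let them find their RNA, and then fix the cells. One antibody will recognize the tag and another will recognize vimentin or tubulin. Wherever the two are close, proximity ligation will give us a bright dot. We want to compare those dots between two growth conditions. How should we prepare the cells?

Most of you would reach for paraformaldehyde, stain a coverslip, and be satisfied by beautiful filaments. Here is the trouble with that. Take poly(A)+ mRNA and vimentin in A549 cells. Whether you use 1% paraformaldehyde and Triton or methanol and acetone, you get similar vimentin staining and similar probe volume. Yet methanol and acetone give you more dots. You cannot rescue the paraformaldehyde by putting it in microtubule-stabilizing buffer, either. To judge a fixative for this assay, you have to run the assay.

So let us go through the procedure. Once the probes are in, the cells spend 15 minutes recovering in growth medium. They go into methanol for 10 minutes and acetone for 2, usually at −20 °C. This serves for microtubules as well, where in A549 cells it keeps the ligation signal and improves the tubulin images. Add your two antibodies, say at 1:1000 each for vimentin and the tag, and complete the ligation and amplification. Image each cell from top to bottom, count its dots, and divide by its probe volume. Alongside, run untagged probes and cells with the filament depolymerized, for which 6 mM acrylamide for 4 hours will do for vimentin. You should see hardly any dots in either.

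It is tempting to say that the solvents reveal the truth. They could be letting reagents reach contacts, or sparing contacts that paraformaldehyde would disturb or hide, but they could also be dropping RNA onto whichever filament is nearby. Keep your conclusions relative.

With another cell type, transcript or vimentin antibody, the solvents are still your best opening guess. Compare fixatives first if you study soluble proteins, hybridize after fixing, or already depend on a working 4% paraformaldehyde protocol. Keep paraformaldehyde for phalloidin, whose binding methanol disrupts. For today's experiment, we choose methanol and acetone and treat both growth conditions exactly alike.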